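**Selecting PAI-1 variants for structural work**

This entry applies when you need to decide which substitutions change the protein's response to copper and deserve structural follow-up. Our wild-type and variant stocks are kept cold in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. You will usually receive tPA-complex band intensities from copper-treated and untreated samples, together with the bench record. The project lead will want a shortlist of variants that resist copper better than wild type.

1. **Look up the salt in the reaction.** At 250 mM ammonium sulfate, even wild type needs over 1000 µM copper to lose half its activity in 30 minutes. Resistant variants may therefore be indistinguishable from it, and such runs should be repeated.
2. **Lower the salt only when ready.** Cold, high-salt storage limits latency. For the challenge, use 4 µM protein in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, where the wild-type midpoint is around 150 µM.
3. **Pilot wild type in both buffers.** These midpoints are provisional, and recovery after dilution needs checking. Use zero and 5–1000 µM pH-corrected CuSO₄ at 37 °C, and select a clearly inactivating low-salt dose.
4. **Measure each protein's half-life with and without that dose.** Sample over time, add equimolar tPA and quantify the complex. A substitution may change baseline stability, which one endpoint can obscure.
5. **Shortlist on the copper-dependent rate.** Calculate k = ln 2/half-life, then subtract the copper-free rate, k₀. Choose variants whose k − k₀ is reproducibly below wild type's at the same salt concentration.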